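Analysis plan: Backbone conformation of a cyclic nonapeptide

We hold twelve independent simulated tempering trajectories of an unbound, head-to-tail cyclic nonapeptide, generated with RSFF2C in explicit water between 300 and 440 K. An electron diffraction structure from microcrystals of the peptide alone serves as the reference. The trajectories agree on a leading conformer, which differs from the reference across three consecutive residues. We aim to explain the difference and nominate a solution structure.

Agreement among trajectories will not count as convergence. All twelve share torsional barriers, and 440 K may be insufficient for adjacent ψ angles to flip together.

We will first compare φ, ψ and ω with the reference and follow the differing angles through time. Missing or one-way transitions will mark the populations as unequilibrated.

The primary test will raise the temperature ceiling until crossings recur, with the force field and water unchanged. Depletion of the leading conformer at 300 K will implicate trapping. Separate controls will substitute replica exchange for tempering and change the torsion parameters. We will consider model error or crystal packing only if the conformer stays dominant through reversible crossings.

To nominate a structure, we will run Amber96 and Amber14SB with both samplers in generalized Born solvent and combine equal numbers of 300 K frames. After backbone alignment, we will apply HDBSCAN to the principal components covering 80% of the variance and report the largest cluster's centroid. Spurious basins tend to vary between protocols, whereas the native basin recurs. Support comes mainly from rigid peptides, so we will check recurrence in each protocol. Pooled fractions will not be interpreted as equilibrium populations.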